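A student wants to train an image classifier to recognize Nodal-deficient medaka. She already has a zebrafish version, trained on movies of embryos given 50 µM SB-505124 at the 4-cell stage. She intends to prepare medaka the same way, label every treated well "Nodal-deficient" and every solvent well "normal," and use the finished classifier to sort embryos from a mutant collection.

**1. What would her classifier probably learn?**

It would learn to recognize debris, because medaka given this inhibitor before the blastula stage are expected to disintegrate.

**2. How should she produce her training embryos?**

She should begin continuous 7.5 µM treatment at the blastula stage, about 6–8 hours after fertilization at 28 °C. Evidence is limited, so she should pilot stage and dose together.

**3. Which embryos deserve the "Nodal-deficient" label?**

Only intact ones with somite loss and severe nervous system defects, often with cyclopia, qualify. Disintegrated embryos need their own category.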